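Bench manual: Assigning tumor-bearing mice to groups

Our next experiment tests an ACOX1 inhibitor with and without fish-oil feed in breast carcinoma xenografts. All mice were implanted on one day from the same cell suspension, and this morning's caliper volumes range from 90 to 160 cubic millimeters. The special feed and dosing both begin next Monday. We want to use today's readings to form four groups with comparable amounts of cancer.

Use the caliper volumes. Once fish oil and ACOX1 inhibition are combined, fluid and necrosis may mask cancer-cell loss, so final efficacy calls for scoring viable pan-keratin-positive cells across whole sections. These mice have received neither, so neither can have altered their tumors.

1. Rank the mice by volume, which is a fair guide among identically handled tumors.
2. Randomize each consecutive set of four across the groups, to balance size without handpicking.
3. Compare group means and spreads, to confirm a similar starting point.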